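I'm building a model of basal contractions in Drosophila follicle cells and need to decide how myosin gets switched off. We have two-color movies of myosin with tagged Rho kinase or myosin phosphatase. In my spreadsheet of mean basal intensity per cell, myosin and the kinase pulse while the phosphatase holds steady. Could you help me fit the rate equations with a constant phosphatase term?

Remeasure the phosphatase before making it constant. It shifts toward the myosin patch during pulses, so gains there cancel losses elsewhere in your cell means.

Register each cell and time-average its myosin. Fix a small square inside the brightest medial patch, away from junctions. Extract both channels from that square and the whole basal outline, correct bleaching, and divide each trace by its mean. Local phosphatase pulses with a flat total suggest redistribution. In that case, fit your equations to local traces, with a phosphatase term that varies in time.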